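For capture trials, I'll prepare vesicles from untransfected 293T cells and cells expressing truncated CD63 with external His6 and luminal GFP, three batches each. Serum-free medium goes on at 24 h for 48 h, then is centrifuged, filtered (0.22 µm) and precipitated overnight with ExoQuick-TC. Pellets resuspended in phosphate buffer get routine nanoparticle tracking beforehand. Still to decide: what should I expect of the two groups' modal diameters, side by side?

If this comparison gave a misleading answer despite consistent batches, the likeliest culprit would be particles that are not vesicles. ExoQuick also precipitates protein aggregates and potentially leftover transfection complexes, and scatter-mode tracking counts them all. Transfection complexes would affect only one group, so untransfected cells would not reveal them. To move the mode, however, they would have to rival the vesicles in number. The medium change at 24 hours removes most of them, and centrifugation and filtration remove larger survivors, so a shoulder on the distribution is more plausible than a new main peak.

The construct itself could also alter size. His6 adds at most a few nanometers, GFP sits inside, and only some particles will carry the protein. Overexpressed CD63 might change vesicle yield or composition, but a convincing shift would need to exceed batch variation of roughly 10 to 20 nm. Shared filtration and the instrument's poor detection of the smallest vesicles will further compress differences.

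The two groups should therefore have essentially the same modal diameter, roughly 100 to 150 nm, with overlapping distributions and no consistent ordering across batches. That would support using them as size-matched inputs for capture, although it would not establish purity or the fraction displaying His6.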